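Changing the medium is meant simply to deliver a compound to cultured cells. But in Chlamydia-infected cells, fresh medium itself partly suppresses the histone methyl marks that infection builds up, possibly by resupplying the enzymes that erase them. The refreshed control has already fallen, leaving less for a compound to reduce.

Or consider testing whether L-serine prolongs the survival of non-dividing yeast. Its mirror image, D-serine, can't replace the nutrient, so it looks an ideal blank. Yet at high doses it too extends life, for unknown reasons, and L-serine looks less impressive beside it. In both cases the control has travelled some way along with the treatment, and only untouched cultures reveal it.

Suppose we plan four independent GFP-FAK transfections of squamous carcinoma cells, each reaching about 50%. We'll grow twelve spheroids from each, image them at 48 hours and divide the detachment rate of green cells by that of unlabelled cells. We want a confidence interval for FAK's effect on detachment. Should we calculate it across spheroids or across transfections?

Look at the denominator before the statistics. It comes from within the treated culture, so whatever reaches it is discounted from our answer. Like the refed wells and the D-serine flasks, unlabelled cells have received something: the company of expressing cells. Those earlier controls only narrowed a gap, however. Here most escaping cells are unlabelled, possibly through a neighbour effect, although the evidence is largely qualitative and transgene loss remains possible.

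The internal ratio can therefore reverse the effect, giving us a tidy interval around apparent suppression while detachment has risen. Pair every transfection with separate reporter-only spheroids, matched in size and efficiency. Calculate test minus control for all cells, for green cells and for unlabelled cells, using differences because controls may shed nothing. Then put an interval on each difference across independent transfections.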